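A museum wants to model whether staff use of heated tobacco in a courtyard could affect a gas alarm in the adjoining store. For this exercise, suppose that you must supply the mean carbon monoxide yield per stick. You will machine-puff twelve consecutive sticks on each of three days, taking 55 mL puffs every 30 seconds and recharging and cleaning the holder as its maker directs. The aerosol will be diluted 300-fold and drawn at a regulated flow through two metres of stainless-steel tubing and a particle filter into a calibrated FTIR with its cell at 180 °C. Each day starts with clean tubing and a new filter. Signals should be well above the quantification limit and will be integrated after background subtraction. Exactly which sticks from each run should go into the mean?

Our starting point would be to use every stick, so let's see whether anything makes the early or late ones unrepresentative.

We might worry that clean tubing and a new filter take up some of the first sticks' output until their surfaces saturate. That would matter for nicotine or other sticky compounds. But we are measuring carbon monoxide, which has negligible retention on stainless steel or a particle filter under these conditions and barely dissolves in the collected aerosol. We have no conditioning period to wait out.

Could the later sticks read low as the filter loads? The aerosol is diluted 300-fold, the filter is replaced daily and the flow is regulated, so delivery should hold steady. Any lag through the tubing and cell only spreads the signal, and integration recovers its area.

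Could we be making or losing carbon monoxide in the hot cell? The filter removes particles upstream, and 180 °C is too cool for appreciable uncatalysed oxidation or for the dilute vapours to generate much during their passage. Water and carbon dioxide absorb nearby, but a calibrated FTIR can distinguish them, and our signals should be well above the quantification limit after background subtraction.

That leaves the holder itself. The first stick may meet a cooler, cleaner device, while later ones may meet some warmth and residue. However, the heater is temperature-controlled, and we are recharging and cleaning as directed, so battery fade and fouling should be small. Whatever variation remains also occurs in ordinary use. Staff will use first sticks as well as later ones, and dropping either would remove real emissions from the model.

We should therefore include sticks one to twelve on all three days, giving 12 × 3 = 36 sticks, with none discarded for conditioning. We can expect little or no trend with position in the run, and be highly confident that this is the right mean for the stated puffing regime.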